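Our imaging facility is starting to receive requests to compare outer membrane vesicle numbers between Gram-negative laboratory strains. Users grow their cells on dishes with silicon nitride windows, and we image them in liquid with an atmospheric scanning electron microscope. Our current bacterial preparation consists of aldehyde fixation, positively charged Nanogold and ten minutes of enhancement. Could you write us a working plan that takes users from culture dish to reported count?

In these images, a clearly outlined cell is no guarantee that nearby vesicles are visible. Although their negative surfaces should attract cationic gold, vesicles apparently gather too little to stand out. Your current preparation can therefore undercount them and conceal strain differences. Extend it with modified NCMIR staining, in which osmium binds membranes, thiocarbohydrazide secures a second osmium layer, and uranium and lead raise the contrast.

Users need two days and a fume hood. Incubations are at room temperature unless specified. Below, "wash" means distilled water, for which three changes of three minutes are a sensible default.

Begin with 30 minutes in 1% paraformaldehyde and 3.5% glutaraldehyde, buffered with 0.1 M phosphate at pH 7.4. Rinse, give 20 minutes in 6 µM positively charged 1.4 nm Nanogold, and wash. Gold-enhance for 10 minutes and wash.

Now comes the part that reveals vesicles. Exchange into 0.15 M cacodylate containing 2 mM calcium chloride, pH 7.4. Incubate for 20 minutes in this buffer supplemented with 2% osmium tetroxide and 1.5% potassium ferricyanide, then wash. Give 20 minutes in filtered 1% thiocarbohydrazide and wash, followed by 30 minutes in 2% aqueous osmium tetroxide and another wash. Refrigerate overnight at 4 °C in 2% aqueous uranyl acetate.

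Next morning, wash, treat for 2 minutes with 0.4% lead citrate, and wash once more. Add about 10 mg/mL glucose as a radical scavenger and acquire at 30 kV, at magnifications up to around 20,000×.

Reports should give vesicles per cell and per 100 µm². Imaging reaches only about 2–3 µm from the film, so total release needs a separate supernatant assay.

The benefit has been shown only qualitatively, in one species. Have each user validate it on a known overproducer with and without counterstain, include a medium-only precipitate control, and check budding by negative-stain TEM.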